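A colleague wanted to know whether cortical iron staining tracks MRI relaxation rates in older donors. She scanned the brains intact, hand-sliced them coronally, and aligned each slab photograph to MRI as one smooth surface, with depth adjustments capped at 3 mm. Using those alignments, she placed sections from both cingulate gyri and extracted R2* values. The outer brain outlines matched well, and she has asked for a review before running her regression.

The regression should wait, because matching outlines do not show that the cingulate values came from the stained tissue. Handling opens or closes the fissure and probably displaces one hemisphere forward. The facing gyri may thus sit at different MRI depths despite sharing a cut, and her smooth surface cannot jump between them. Her cap is also too tight, as displacement can exceed 6 mm, more than the thickness of the cortex.

She should overlay the photographed gray-white boundaries on the resampled MRI, looking for differing fold patterns that suggest wrong depth. Slabs that agree on both sides and medially can stay. The others need the following repair.

1. Build one 3D MRI mask per hemisphere, and bring the grayscale photograph down to MRI resolution.
2. Score alignment by the summed Euclidean distance between modality independent neighborhood descriptors, which compare each pixel with its eight neighbors. Minimize it with a bounded, gradient-free routine.
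3. Separately for each mask, search rigid positions through about 20 mm and 30° per axis, refine the best from coarse to fine, and fit a 3D affine transformation.
4. Add in-plane shifts at about 32 evenly spaced control points, using Gaussian radial basis functions.
5. End both fits by optimizing depth and in-plane shifts simultaneously, allowing around 7 mm of depth. This lets the fit undo warps that were disguising depth errors.
6. Combine them as T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). Ease w from one to zero across the midline, keeping the callosum aligned and unfolded.
7. Repeat the overlays throughout, and look for Jacobian size changes of around 10%.

The weighting is unvalidated and blending is supported only visually, so she should also measure independent landmark errors. She can then refine each section directly against MRI within about 2 mm of depth, since sections lie below the photographed face. That refinement should be linear, because featureless tissue encourages excessive warping. Only then should she extract R2* again.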